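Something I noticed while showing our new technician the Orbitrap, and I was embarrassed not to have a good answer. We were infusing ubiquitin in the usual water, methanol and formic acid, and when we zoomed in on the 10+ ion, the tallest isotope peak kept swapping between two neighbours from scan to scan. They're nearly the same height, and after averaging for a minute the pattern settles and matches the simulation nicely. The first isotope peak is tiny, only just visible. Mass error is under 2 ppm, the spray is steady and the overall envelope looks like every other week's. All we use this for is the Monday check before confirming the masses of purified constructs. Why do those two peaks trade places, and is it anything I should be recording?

Nothing is wrong: you're seeing ion counting statistics. Each scan samples a limited number of ions, so each isotope peak's height fluctuates a little, and two nearly equal peaks will trade places. Averaging smooths that out, which is why your pattern matches the simulation. The tiny first peak is normal too, because few molecules of that size contain no heavy isotopes.

The swapping isn't worth recording. For the Monday check:

- Log mass error, signal intensity and resolution from the one-minute average.
- Use the same isotope peak each week, or the fitted monoisotopic mass, since picking the tallest can give a false 1 Da jump.

To show your technician, lower the AGC target briefly and watch the heights jump around more, then restore it.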